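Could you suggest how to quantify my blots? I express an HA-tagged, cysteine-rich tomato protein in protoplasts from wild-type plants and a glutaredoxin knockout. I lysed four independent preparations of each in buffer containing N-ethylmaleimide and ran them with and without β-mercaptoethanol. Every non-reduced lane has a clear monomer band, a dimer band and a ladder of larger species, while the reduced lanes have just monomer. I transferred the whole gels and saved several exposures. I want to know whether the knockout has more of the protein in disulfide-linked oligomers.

You can make this comparison directly from your non-reduced lanes.

Cysteine-rich proteins cause trouble when every non-reduced sample runs almost entirely as oligomer. A subunit can stay attached whether one disulfide holds it or several, so extra crosslinking may be invisible until a graded series of reductant frees the lightly attached subunits. Your non-reduced lanes already contain clear monomer alongside the larger forms. The oligomer fraction has room to move in either direction, and the usual analysis applies.

1. Choose an exposure in which the monomer, dimer and ladder are all visible and within the detector's linear range.
2. Define monomer, dimer and oligomer regions using the size markers, and apply the same boundaries to both genotypes. Extend the oligomer region up through the wells, so that the largest species are counted.
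3. Subtract local background from each region. Check against an untransfected sample that the bands you are counting belong to your tagged protein.
4. For each non-reduced lane, calculate oligomer/(monomer + dimer + oligomer). Because this is a ratio within one lane, modest loading differences largely cancel.
5. Compare total expression using the reduced lanes, normalized to a loading control. That is valid here because the larger species collapse completely, which also supports their being disulfide-linked. Note any large expression difference, since abundance can itself affect oligomerization.
6. Plot all four values for each genotype and report the difference with a confidence interval. Treat each independent preparation as one replicate, and use a paired analysis if the genotypes were prepared in matched pairs.

A consistently higher fraction in the knockout would support greater disulfide-linked oligomerization. Describe it as a result for the tagged protein in thiol-blocked extracts. Large and small species transfer with different efficiencies, so the number is a relative measure and should not be quoted as the fraction in living cells.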